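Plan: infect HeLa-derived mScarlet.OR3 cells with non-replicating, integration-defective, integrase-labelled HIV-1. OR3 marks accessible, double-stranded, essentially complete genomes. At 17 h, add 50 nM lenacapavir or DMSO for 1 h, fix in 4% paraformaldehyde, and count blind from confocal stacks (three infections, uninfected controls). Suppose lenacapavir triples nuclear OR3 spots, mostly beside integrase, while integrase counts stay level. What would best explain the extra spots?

An OR3 spot needs both double-stranded target DNA and access to it, so the extra spots could reflect new synthesis, new arrivals or new exposure. An intact capsid excludes OR3, and lenacapavir at this concentration can damage the lattice. By 17 h, many nuclear complexes will have had time to finish reverse transcription without yet uncoating.

The alternative I would take most seriously is that opening capsids speeds up or restarts reverse transcription, creating the DNA you then count. To explain a tripling, stalled genomes would have to outnumber the visible ones about two to one and finish within the hour, in time to recruit OR3. That is unlikely. Synthesis in cells takes hours, intact capsids already admit nucleotides, and dividing HeLa cells supply plenty. Breaking the capsid also tends to impair synthesis by letting reverse transcriptase escape. A few nearly finished genomes might be completed, but hardly enough to dominate. Adding a fully inhibitory dose of nevirapine with the lenacapavir would test this, and I would expect the increase to persist.

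Extra nuclear import fits poorly too, since integrase counts stay level and lenacapavir inhibits import at this dose.

The best explanation is that lenacapavir breaches capsids already in the nucleus, exposing essentially complete genomes that were hidden from OR3. The DNA emerges beside the remaining integrase-labelled material, which explains the paired signals and unchanged integrase count. Taken at face value, roughly two thirds of the genomes visible after treatment were previously shielded, although their exposure need not mean complete capsid disassembly.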